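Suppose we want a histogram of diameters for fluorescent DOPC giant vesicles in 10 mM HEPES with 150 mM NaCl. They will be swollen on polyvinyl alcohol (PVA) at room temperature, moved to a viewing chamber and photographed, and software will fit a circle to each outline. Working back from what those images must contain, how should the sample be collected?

Each diameter requires a separate outline, and each outline depends on what leaves the film. In low-salt Tris, DOPC forms separate, closed spheres, so a tap frees singles. With 150 mM NaCl, it forms crowded, attached hemispheres, and tapping dislodges packed clusters whose outlines run together. Sonicating adds defects.

It follows that vesicles must come off singly at harvest, which gentle pipetting achieves. Spread just 5 µl of 1 mg/ml lipid across a 22 mm circle, dry and swell it, then softly draw and expel 200 µl of buffer just above the surface.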